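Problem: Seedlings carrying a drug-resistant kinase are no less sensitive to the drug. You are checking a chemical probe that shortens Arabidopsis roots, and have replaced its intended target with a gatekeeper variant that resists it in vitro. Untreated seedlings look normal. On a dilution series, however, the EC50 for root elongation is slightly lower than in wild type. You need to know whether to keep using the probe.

Possible cause: Gatekeeper changes often weaken a kinase. Roots may grow normally on half the activity by leaning on a related kinase. If the probe inhibits that relative too, resistance can disappear or reverse.

What to do:

1. Measure drug-free phosphorylation of a separate substrate by equal amounts of variant and normal enzyme. Autophosphorylation and ATP consumption can conceal a defect. Prefer the most active resistant substitution.
2. Test the probe against paralogs and coexpressed pathway kinases, starting with those with small gatekeepers.
3. Plate wild type and independent variant lines on the probe, a selective inhibitor of the suspected backup, an unrelated growth inhibitor, and a second target inhibitor that the variant resists and that spares the backup.
4. Calculate EC50(variant)/EC50(wild type), with confidence intervals from replicate log ratios.

Ratios below one for only the probe and backup inhibitor support compensation. That makes the original comparison confounded, and leaves the probe unvalidated. Evidence for this mechanism is limited and indirect, so check whether restoring full kinase activity removes the extra sensitivity.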